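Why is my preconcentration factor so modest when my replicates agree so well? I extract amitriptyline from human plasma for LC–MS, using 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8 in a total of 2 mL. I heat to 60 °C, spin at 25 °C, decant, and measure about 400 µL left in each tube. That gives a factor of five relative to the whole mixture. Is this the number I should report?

Reporting five could understate the preconcentration, because your 400 µL may include a good deal of salt solution. At 20–30% ammonium acetate, this system can separate into upper aqueous, middle surfactant-rich, and lower aqueous layers. Decanting leaves the last two together. The same thing happens in every tube, so agreement between replicates will not expose it.

Repeat the preparation as follows.

1. Process a fresh plasma tube and examine it before pouring. Count the layers and find the viscous one.
2. Decant the upper liquid, keeping it and noting its volume, Vupper.
3. If liquid lies under the viscous band, pass a microsyringe needle to the bottom and withdraw it slowly, stopping before surfactant enters. Record this as Vlower. This is the step your procedure lacks.
4. Measure the isolated surfactant volume, Vs. Re-spin to check for residual water, and remove it and measure again if any appears.
5. Only then dilute with ethanol, recording the final volume.

The phase ratio is Vs/(Vupper + Vlower), and the theoretical preconcentration factor is Vsample/Vs. Keep stating that Vsample is the whole mixture, and allow for the ethanol when describing the injected solution.

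Decanting alone makes the preconcentration too small by a factor of 1 + Vlower/Vs. If half your residue turned out to be aqueous, your five would become ten. That is only an illustration, since there is no dependable figure for the lower volume and you need to measure your own.

Assay both removed liquids for amitriptyline, compare spikes added before and after extraction for recovery, and evaluate matrix effects separately.

You could also try 10% salt, which should give two layers for a modest loss of recovery. Because amitriptyline is basic, raising the pH to about 10 may make up that loss. The evidence on layer order is narrow, so inspect a tube again after either change.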